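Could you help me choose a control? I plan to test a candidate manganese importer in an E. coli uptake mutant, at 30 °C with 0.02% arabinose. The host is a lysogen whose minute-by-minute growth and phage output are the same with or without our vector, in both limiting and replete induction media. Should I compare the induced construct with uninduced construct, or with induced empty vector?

You would be letting an engineered stock define failure, and such stocks can have troubles of their own that get credited to the experiment. In E. coli GR536, for example, empty pBAD30 promotes lysis by a resident ϕ80 prophage. Filling the cloning site reduces it, so an irrelevant gene seems to rescue growth.

That error requires the empty vector to hurt the host. Merely having a prophage isn't enough. The harm would appear as an early stall or extra phage relative to plasmid-free cells, and your pair has neither under the conditions you will use.

Take the induced empty vector. It keeps arabinose equal between cultures, whereas an uninduced construct might leak enough importer to narrow the difference. Run your usual replicates, and call it complementation if the candidate wins specifically under manganese limitation.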